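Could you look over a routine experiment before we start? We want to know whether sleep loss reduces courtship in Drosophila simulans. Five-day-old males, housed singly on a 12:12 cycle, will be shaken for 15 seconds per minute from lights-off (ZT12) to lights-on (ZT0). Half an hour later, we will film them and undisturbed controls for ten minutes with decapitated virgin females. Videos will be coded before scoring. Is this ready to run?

Scorer bias is the usual worry with courtship, but your coded videos take care of that. I am more concerned that a broad question rests on one length of treatment, read at one hour of the day. Behaviour can hold up under a moderate burden and fail under a greater one, and it also follows a daily rhythm, so a single sample can miss a real effect.

Your burden is one night, and your hour is dawn. In D. melanogaster, that combination leaves courtship roughly intact. Yet twelve hours from ZT16 to ZT4 reduces it, and sixteen hours impairs it severely. Morning arousal might hide moderate sleepiness, though this is untested. I can only suspect the same of simulans, but you risk wrongly calling it resistant to sleep loss.

Run a pilot first, crossing 12 and 16 hours of shaking with end times of ZT0 and ZT4. Start with 24 males per group, and include undisturbed controls at both times.

If a deficit appears, check whether the jostling alone explains it. Compare ZT12-ZT4 at 15 seconds per minute with ZT20-ZT4 at 30 seconds per minute. Both deliver four hours of shaking and finish together. If prolonged sleep loss is responsible, males on the shorter schedule should court considerably more.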